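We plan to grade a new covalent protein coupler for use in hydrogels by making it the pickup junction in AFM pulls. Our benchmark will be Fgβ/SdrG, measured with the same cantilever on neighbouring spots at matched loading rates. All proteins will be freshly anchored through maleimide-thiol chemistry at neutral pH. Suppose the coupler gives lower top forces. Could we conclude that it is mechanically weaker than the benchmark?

Calibration error is the familiar suspect, but sharing a cantilever cancels it. The difficulty is that you are ranking two joints through fixtures that one lets you reuse and the other destroys. When fixtures strengthen with exercise, such a ranking can reflect their past loads and say little about the joints.

Your fixtures are the anchors, and only the benchmark's get exercised. You could reject an excellent coupler that never broke at all.

So that conclusion wouldn't follow. Covalent pickup can lower the maximum on these anchors, probably because it allows just one pull on the weaker, ring-closed adduct, while reversible cycling encourages a strengthening hydrolysis. Repeat the coupler measurement with both ends pre-hydrolysed in mildly alkaline buffer, checking that the proteins survive treatment. A rise would point to the anchors, while no change could mean incomplete hydrolysis or another weak link. Until the break is located, report the forces as lower bounds on the coupler's strength.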